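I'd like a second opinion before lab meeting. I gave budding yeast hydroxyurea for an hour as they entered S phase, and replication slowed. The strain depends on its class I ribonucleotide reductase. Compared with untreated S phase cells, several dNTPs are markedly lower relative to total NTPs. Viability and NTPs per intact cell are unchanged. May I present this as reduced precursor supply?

Yes. Unused dNTPs tend to accumulate when a drug slows replication while sparing the reductase, although evidence on that is mixed. Your yeast depends on a class I enzyme, which hydroxyurea inhibits, so depletion is expected.

Cell death or rising NTPs can imitate depletion, but your measurements exclude both. Go ahead and divide each treated dNTP/ΣNTP value by the control value, show all four alongside absolute amounts, and conclude that supply is restricted. Since responses differ between systems, confirm which pools fall in a repeat culture.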